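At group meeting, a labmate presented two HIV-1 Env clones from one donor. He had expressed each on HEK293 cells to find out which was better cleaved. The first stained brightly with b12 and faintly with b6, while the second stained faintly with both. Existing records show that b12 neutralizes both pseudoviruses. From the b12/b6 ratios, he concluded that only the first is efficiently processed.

The second clone could be equally well cleaved. Both antibodies need access to the CD4 binding site, and neutralization does not promise visible staining there. His quotient may simply compare two background readings. Ask him to gauge surface abundance with 2G12 and PGT121 and add PGT151 to probe cleavage. With mock signals removed, he should express PGT151 and b6 each per unit of the same abundance marker, alongside cleaved and uncleaved standards. Ample PGT151 with scant b6 favors cleavage despite dim b12. Precedents are few, so blotting membrane Env should decide.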